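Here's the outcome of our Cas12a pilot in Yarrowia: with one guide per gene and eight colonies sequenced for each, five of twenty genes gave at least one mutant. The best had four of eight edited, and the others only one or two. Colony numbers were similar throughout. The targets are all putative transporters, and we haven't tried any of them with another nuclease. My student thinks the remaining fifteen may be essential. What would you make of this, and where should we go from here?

I'd suspect inefficient editing. Transporters are often redundant, so fifteen essentials out of twenty would be extraordinary. Even your successes are modest, and a guide editing 10% of colonies gives zero out of eight about 43% of the time.

These are the likely causes, in order.

1. Cas12a or guide expression is marginal, or editing time is too short. Give transformants two to four days in selective liquid medium at 30°C before plating. If that fails, check for a codon-optimized, nuclear-targeted nuclease under a strong promoter such as UAS1B8-TEF, and borrow a guide cassette validated in Yarrowia.

2. Many guides are weak, which one guide per gene cannot reveal. Use three per gene, with TTTV PAMs and 23 to 25 nt spacers in the first half of the coding sequence, avoiding T runs and hairpins.

3. Some guides mismatch your strain. Your existing sequencing reads will settle that today. Check them for mixed peaks after the cut site too, since mosaic colonies are easily scored as wild type.

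Next, I'd run your best guide, three failed guides and a published control against MFE1 or CAN1, scored by failure to grow on oleate or by canavanine resistance. Sequence amplicons from the pooled cultures at days two and four. A poor control points to the system, rising editing means you need longer outgrowth, and a good control with persistent failures points to the guides or loci. If the control stays poor, compare two or three nuclear localization signals, since that choice can limit the Cas12a enzyme MAD7 in Pichia, though Yarrowia may differ. Aim for well over half edited with the control before repeating all fifteen. If you can't get there, switch to an established Yarrowia Cas9 plasmid.

Reserve the essentiality question for genes that resist several guides or yield only in-frame indels. Similar colony counts weigh slightly against lethality, but say little when cutting is weak. The convincing test is whether you can disrupt the gene only when a guide-resistant second copy is present.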